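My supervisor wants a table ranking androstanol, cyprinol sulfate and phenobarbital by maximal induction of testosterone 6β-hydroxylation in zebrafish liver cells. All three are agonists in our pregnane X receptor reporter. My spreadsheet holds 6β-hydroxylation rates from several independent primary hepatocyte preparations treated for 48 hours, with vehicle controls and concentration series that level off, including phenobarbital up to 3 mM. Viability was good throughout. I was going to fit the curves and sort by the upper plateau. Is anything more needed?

Your plan is sound. Sorting by plateau misleads when reporter plateaus stand in for enzyme activity, because steroids and bile salts can do less in hepatocytes than their receptor responses suggest. It also fails when phenobarbital dosing stops short of the millimolar range. Your plateaus are measured hepatocyte rates, and your doses go high enough, so you can sort them as they are.

For each compound in each preparation, fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. Inspect the residuals, then summarize the maxima across preparations with confidence intervals. Compare compounds within preparations, treating the preparation as the independent replicate, and leave the order open wherever the difference is too uncertain to call.

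List the compounds by descending maximum and give EC50 its own column, since potency is a separate property. State in the caption that the ranking describes testosterone 6β-hydroxylation in primary zebrafish hepatocytes after 48 hours of exposure.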